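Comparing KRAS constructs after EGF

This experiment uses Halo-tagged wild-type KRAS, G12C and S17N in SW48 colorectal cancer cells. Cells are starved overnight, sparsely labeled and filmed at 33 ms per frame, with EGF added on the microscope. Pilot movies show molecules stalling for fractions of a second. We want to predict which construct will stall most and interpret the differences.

A membrane protein can stall whenever it binds a slow partner, whether upstream or downstream. After EGF, expect SOS1 to be trapped roughly twice as much as BRAF. Ranking by activity therefore misplaces S17N, which binds SOS1 tightly. The likely order is S17N, G12C, then wild-type.

1. Track SOS1 and BRAF under the same stimulation, because results elsewhere are mixed and this order needs checking here.
2. Use starved or EGFR-inhibited wild-type as the low reference, because inactivity does not keep S17N mobile.
3. Image below one molecule/µm² to limit linking errors. Record before EGF and at matched times, including two and five minutes, since wild-type responds briefly.
4. Start with tracks of at least ten frames, a 50 nm radius and a five-frame minimum residence. Check these against localization precision, since noise affects detection.
5. Report trapped time over tracked time, event frequency and zone size, because durations barely distinguish partners.
6. Measure GTP loading and SOS1 colocalization to identify unproductive binding. Deplete SOS1 before claiming causation, since the mechanism rests on correlation.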